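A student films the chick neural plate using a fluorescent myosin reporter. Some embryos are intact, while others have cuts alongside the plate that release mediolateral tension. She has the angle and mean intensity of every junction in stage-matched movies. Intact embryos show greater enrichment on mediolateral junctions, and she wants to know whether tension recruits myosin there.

**1. Why can the enrichment score not settle her question?**

It combines polarity strength with direction. Tension can turn junctions that are already rich in myosin towards the mediolateral axis. A cell whose polarity lies 30° off that axis gets only half the projected score of an equally polarised, aligned cell.

**2. What should she calculate?**

For each cell and frame, she should fit I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the head-to-tail axis. Strength is A = √(a² + b²). She must obtain A before averaging, or cells pointing different ways will cancel. She then compares A and dA/dt across embryos. Misalignment from the mediolateral axis, |½·atan2(−b, −a)|, is a separate outcome.

**3. How should she interpret the comparison?**

A higher or faster-rising A in intact embryos supports recruitment. Similar amplitudes with tighter alignment point to rotation, although confidence intervals may leave room for a small effect. Results from different groups are mixed, so she should check in her tissue whether stretching junctions gain myosin density faster than released ones.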